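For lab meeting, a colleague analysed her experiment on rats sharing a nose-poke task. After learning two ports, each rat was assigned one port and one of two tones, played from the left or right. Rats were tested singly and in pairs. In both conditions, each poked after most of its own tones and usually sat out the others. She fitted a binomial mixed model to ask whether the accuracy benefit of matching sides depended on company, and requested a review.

Her analysis is appropriate and should go ahead. A solo control becomes misleading when animals trained on two choices respond to everything, which fixes balanced accuracy at 50% for both trial types and erases any difference. These rats sat out the other tone even when alone, so their solo effect was free to show itself and no retraining is needed. She can interpret the interaction normally, although a social explanation would still require a matched nonsocial control. Since results vary among labs, she should check how consistent the effect is across her rats.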